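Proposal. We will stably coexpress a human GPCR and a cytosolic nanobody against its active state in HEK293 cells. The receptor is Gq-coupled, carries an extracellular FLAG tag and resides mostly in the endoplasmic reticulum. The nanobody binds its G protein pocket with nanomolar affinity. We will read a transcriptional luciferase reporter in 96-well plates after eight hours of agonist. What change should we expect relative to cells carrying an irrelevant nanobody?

Review. I would not commit to a direction. You are supplying a stabilizing partner continuously to a protein that mostly fails to reach its destination. Such a partner may rescue delivery, and extra working copies can more than repay a loss of activity in each.

Your intracellular receptor pool offers that opportunity. The signal could therefore exceed a prediction based on competition, and you might reject a good binder as inactive.

In yeast, active-state nanobodies can lift angiotensin receptor responses twofold to more than tenfold with no basal increase, probably because improved surface delivery outweighs obstruction of G protein. Other receptor-nanobody pairs inhibit. That evidence is narrow, so enhancement in your cells is only a suspicion. Before using the assay to judge binders, run full agonist titrations in both lines, and calculate background-subtracted ratios separately at zero and maximal agonist, staying below reporter saturation. Stain intact cells for FLAG in parallel. Chaperoning should appear as more surface receptor, and dividing the output ratio by the surface ratio will roughly estimate the signaling retained per receptor.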